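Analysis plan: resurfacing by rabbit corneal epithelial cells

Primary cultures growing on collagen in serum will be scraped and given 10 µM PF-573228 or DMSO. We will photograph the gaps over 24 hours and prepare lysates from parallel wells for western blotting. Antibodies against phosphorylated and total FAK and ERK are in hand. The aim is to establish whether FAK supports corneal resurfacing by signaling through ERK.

Harvest treated wells and time-matched DMSO wells at both 1 and 24 hours, and test phospho-ERK for change in either direction. The linear pathway predicts a fall, and buffering by serum predicts little change, but both can be wrong. In Caco-2 cells, this inhibitor can lift phospho-ERK well above baseline within an hour and hold it there a day later, while FAK phosphorylation and migration decline. Reports from other cells include decreases and no change, so a pilot will establish the direction in corneal cultures.

For each kinase and time, fold change will be treated phospho/total divided by DMSO phospho/total. Tests will be two-sided. Pilot variability will set replicate numbers, with particular attention to late ERK readings, which may be noisiest.

FAK inhibition will be judged by pY397, and no culture will be excluded for high phospho-ERK. If the early and late directions disagree, we will add intermediate harvests and compare closure over those intervals. Any increase will be checked with a dose series and FAK knockdown before we propose feedback as its cause.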